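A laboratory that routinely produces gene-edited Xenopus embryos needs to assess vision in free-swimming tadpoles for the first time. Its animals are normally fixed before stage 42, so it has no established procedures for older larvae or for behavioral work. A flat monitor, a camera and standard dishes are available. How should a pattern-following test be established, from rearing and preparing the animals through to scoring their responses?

Use an optomotor test, with a dish on the upturned monitor above a rotating pattern, and establish it in wild types first. Confirm that your animal approval covers feeding larvae and a short fast.

Rear laevis in 0.1x MMR at 20 to 22°C (tropicalis at about 25°C) on a 12:12 light cycle. From stage 45, keep roughly 10 to 20 per liter, feed suspended spirulina or Sera Micron daily, and change half the water every other day. Test at stage 48 or so, at a consistent time.

For laevis, move all groups to clean, food-free medium about 24 hours beforehand, because full tadpoles often swim too little to score. Feed again straight after testing. The best fast length is uncertain, so check in a pilot that most animals swim and stay healthy.

Place one tadpole in a 6 to 9 cm dish with 1 cm of medium, in a dim room with the camera overhead. Raise the dish slightly on clear acrylic to limit warming. Start with a wheel of 12 to 16 alternating black and white sectors turning at about 20 degrees per second, checked by stopwatch. Allow five minutes to settle, then run four one-minute trials, two each way, with 30-second pauses.

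Score coded videos for the fraction of swimming time spent following, where chance is 50%, and record inactive animals separately. Aim for about 20 per group across three clutches, including control-injected siblings, a stationary pattern and, if approved, eyeless animals.

Most wild types should reverse with the pattern. If they don't, vary speed and sector width, then try a striped drum around the dish.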